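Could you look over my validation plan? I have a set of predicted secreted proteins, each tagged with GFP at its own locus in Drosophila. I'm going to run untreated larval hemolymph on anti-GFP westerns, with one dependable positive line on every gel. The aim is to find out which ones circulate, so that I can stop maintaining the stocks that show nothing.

Hold on to those stocks. As a loose estimate, this assay misses half or more of proteins that really circulate, so seeing nothing demonstrates neither poor expression nor a failure to secrete.

Your dependable line checks that the blot works. To learn how often it misses, add several known circulating proteins tagged the same way, plus an untagged line for background. Load them as you load the candidates and tally the expected bands that fail to appear. If there are many, treat blank candidates as unresolved and keep them until a different assay has tested them.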